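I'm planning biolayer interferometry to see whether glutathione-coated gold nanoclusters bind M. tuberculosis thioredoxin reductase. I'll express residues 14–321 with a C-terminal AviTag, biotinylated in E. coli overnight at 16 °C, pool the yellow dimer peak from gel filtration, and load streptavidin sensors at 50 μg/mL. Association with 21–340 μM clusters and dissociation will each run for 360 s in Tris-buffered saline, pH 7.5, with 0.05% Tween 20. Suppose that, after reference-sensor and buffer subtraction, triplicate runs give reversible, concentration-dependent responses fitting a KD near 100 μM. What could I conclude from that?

With clusters at up to 340 μM, my first thought is whether they could give a signal without binding the enzyme, by sticking to streptavidin or changing the optical properties of the solution. A reference sensor dipped in the same cluster concentrations sees both effects, though, and buffer subtraction handles drift. To explain the whole response, the background would have to differ substantially between loaded and reference sensors. I'd only suspect that if the corrected signal were a small remainder of two large responses. Glutathione-coated clusters are hydrophilic and negatively charged, and the salt and Tween should limit sticking.

I also wonder about gold reacting with the active-site cysteines, which would make an equilibrium constant misleading. But this bacterial enzyme lacks the exposed selenocysteine of the mammalian one, and without NADPH or another reductant its catalytic cysteines should be mostly a disulfide. If covalent attachment dominated, I'd expect signal to persist through dissociation, whereas these responses reverse. The yellow dimer also gives me good reason to think I'm looking at folded, FAD-loaded protein.

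Then I check whether the concentrations can support the number. For a KD of 100 μM, 21–340 μM covers about 17–77% occupancy. That brackets the midpoint and should show clear curvature, although the plateau is extrapolated. It limits precision without threatening the conclusion that binding is weak. At this affinity the kinetics may be too fast to resolve, so I'd favor a fit to the steady-state responses.

I would conclude that the clusters bind the immobilized thioredoxin reductase construct directly, reversibly and weakly in this buffer, with an apparent KD of roughly 100 μM. That answers the binding question. It doesn't locate the site or establish selectivity, enzyme inhibition or engagement inside bacteria, each of which would need its own experiment.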